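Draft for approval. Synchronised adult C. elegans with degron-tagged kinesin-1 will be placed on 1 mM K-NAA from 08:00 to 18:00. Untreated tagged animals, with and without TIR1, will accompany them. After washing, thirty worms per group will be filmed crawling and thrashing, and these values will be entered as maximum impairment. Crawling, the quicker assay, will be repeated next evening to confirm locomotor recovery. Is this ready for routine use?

Comments. Degradation without auxin is an obvious concern, but the two untreated groups will expose its effects. The weakness is letting one function vouch for another at a time set by the dosing. Different consequences of losing a protein can surface hours apart, possibly as separate reserves run down, and the slower may arrive after exposure is over.

At 18:00, these adults will crawl slowly but thrash almost normally. By the next evening, with the motor only partly restored, crawling will be normal and thrashing severely reduced. The protocol would certify recovery in animals that have acquired a new defect.

Depletion outlasts the wash, and each behaviour follows it with its own delay, so revise as follows.

1. Map both onsets over 1 to 24 hours of continuous auxin, with starts staggered to match ages. Expect roughly six hours for crawling and fourteen for thrashing, and remeasure for other stages.
2. Measure protein after washout, and count all the time that it stays low as depletion.
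3. Film both behaviours at removal, 24 and 48 hours, with age-matched controls.
4. Assign maximum impairment and recovery separately for each behaviour.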